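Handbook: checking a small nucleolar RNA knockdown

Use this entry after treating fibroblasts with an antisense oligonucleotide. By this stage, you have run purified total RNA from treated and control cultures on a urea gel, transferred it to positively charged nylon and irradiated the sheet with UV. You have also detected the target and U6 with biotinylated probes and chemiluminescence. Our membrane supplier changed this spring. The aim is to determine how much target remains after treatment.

These bands arise when probes hybridize to protein-free RNA deliberately captured on nylon. Retention of free RNA is a concern on CLIP nitrocellulose, where signal is read as protein-crosslinked RNA and some products hold non-crosslinked RNA too. A northern blot is meant to hold free RNA, so quantify it normally.

1. Choose an unsaturated image, because saturation compresses differences.
2. Subtract local background, because haze inflates weak bands.
3. Divide target by U6 to correct for loading.
4. Divide the treated value by the control value from the same sheet to obtain the fraction remaining.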